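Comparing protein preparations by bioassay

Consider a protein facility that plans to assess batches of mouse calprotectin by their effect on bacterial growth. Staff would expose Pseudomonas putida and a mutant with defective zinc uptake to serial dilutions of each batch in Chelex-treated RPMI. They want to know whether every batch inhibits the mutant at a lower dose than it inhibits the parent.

An unsuitable medium could make good protein fail this test. With human calprotectin and Acinetobacter baumannii ATCC 17978, Chelex-treated RPMI short of both manganese and zinc supports wildtype poorly and conceals the greater susceptibility of ΔznuB. Manganese supplementation uncovers it.

Experience differs across laboratories, and the recipe is unproven for this organism and protein. Staff should therefore use a batch of known activity to verify that manganese produces a strain difference which 25 µM zinc abolishes. The dilution series to start with contains 25 µM manganese in every well and no supplemental zinc.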